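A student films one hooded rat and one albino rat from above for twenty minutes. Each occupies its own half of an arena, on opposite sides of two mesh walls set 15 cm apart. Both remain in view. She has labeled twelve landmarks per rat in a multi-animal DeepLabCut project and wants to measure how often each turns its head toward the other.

**1. When does multi-animal mode lose many keypoints?**

It loses them when bodies overlap, and extra labeling barely helps. For a fixed, distinguishable group, a single-animal project with separate body parts for each individual can then recover more.

**2. Does that apply to these rats?**

It does not. The mesh walls keep their bodies apart, so assigning points to each rat is straightforward.

**3. How should she proceed?**

She should train her existing multi-animal project, check it against held-out labeled frames, and calculate head direction. Converting the project would gain little.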